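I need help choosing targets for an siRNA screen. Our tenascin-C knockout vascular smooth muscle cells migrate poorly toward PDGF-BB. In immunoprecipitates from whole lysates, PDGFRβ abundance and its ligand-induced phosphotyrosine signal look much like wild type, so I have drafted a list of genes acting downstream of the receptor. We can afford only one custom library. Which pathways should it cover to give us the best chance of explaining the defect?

A library ordered now could exclude the right genes, because your blots have not ruled out a change at the receptor. They show only that net phosphorylation is similar. Losing a matrix protein can alter surface receptor at a constant total, and an opposite change in activation per accessible receptor can mask it. Settle that first.

1. Grow vehicle, PDGF-BB and surface-labeling dishes of each genotype side by side.
2. From the first two, obtain R, the ratio of phosphotyrosine to precipitated PDGFRβ, with vehicle subtracted.
3. Keep ligand off the third set, since it drives receptor uptake. Apply membrane-impermeable biotin to the intact cells, quench, lyse and collect on streptavidin.
4. Blot for PDGFRβ, any coreceptor you suspect, and transferrin receptor. Divide captured PDGFRβ by transferrin receptor to get S, and read total receptor, T, from the input. Require an empty no-biotin lane, no cytosolic contamination and a steady loading control.
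5. Scale everything to the same experiment's wild type. Compute R × T/S in each replicate, average, and view it beside R and S.

If S and T both match wild type, the correction changes nothing, and a library covering PI3K, Rho-family and adhesion signaling is reasonable. If S has shifted, reserve space for receptor trafficking genes and coreceptors. Before buying, check that restoring tenascin-C reverses both the surface change and the activation change. Reconstituting the receptor and any coreceptor in unrelated cells, with and without tenascin-C, will indicate whether smooth muscle factors also belong on the list.

Keep some downstream targets either way, and measure migration alongside the rescue, since cell behavior may follow net phosphorylation. The corrected value assumes that phosphorylation scales with the starting surface pool and does not prove direct regulation. It also rests on limited culture work with another receptor, so base the purchase on your own surface measurements.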